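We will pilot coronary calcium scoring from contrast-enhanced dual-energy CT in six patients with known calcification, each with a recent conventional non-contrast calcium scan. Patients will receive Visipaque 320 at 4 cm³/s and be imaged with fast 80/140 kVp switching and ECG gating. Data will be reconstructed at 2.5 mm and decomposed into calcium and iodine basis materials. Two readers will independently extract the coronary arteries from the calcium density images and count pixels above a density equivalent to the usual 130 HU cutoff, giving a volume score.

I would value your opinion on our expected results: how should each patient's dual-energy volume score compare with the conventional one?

The natural expectation is that each dual-energy volume score will track the conventional one closely. Both measure the same deposits at an equivalent threshold, and the decomposition is there to remove the contrast agent from the calcium image.

That would fail if enhanced blood remained bright enough to cross the threshold. A lumen at roughly 300–400 HU overlaps with plaque on an ordinary image, and counting it would inflate the score greatly. However, iodine's attenuation falls more steeply between 80 and 140 kVp than calcium's does, and these are the very two materials you are solving for. Adding iodine to blood therefore raises its iodine value while leaving its calcium value near that of unenhanced blood. Soft tissue has a nonzero baseline in this image, but a cutoff properly equivalent to 130 HU lies above it. Fast switching also acquires both energies almost simultaneously, so heart motion causes little mismatch between them. The remaining errors should mainly affect plaque edges and faint specks, which matter little to the total in a patient with substantial calcification.

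The straightforward expectation holds. Scores should be of similar size, rise roughly in proportion to the conventional volume scores, and rank the patients in much the same order. Expect some scatter and possibly a modest systematic offset, with the largest percentage differences at the lowest calcium burdens, as also happens between repeat conventional scans.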